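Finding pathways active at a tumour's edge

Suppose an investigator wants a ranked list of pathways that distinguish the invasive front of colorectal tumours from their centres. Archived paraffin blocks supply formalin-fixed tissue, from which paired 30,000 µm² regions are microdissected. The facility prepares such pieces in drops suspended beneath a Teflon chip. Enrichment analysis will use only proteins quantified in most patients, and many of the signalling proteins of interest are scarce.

The usual approach is to extract in a few microlitres of strong buffer containing dodecyl maltoside (DDM), but on this chip that can shrink the protein list on which enrichment depends. DDM guards against adsorption, which is probably already slight on a small area of Teflon. Identifications tend to be highest without it and to fall as the dose rises. Scarce proteins are generally the first to go missing, and their pathways may then become untestable.

Settle the preparation first. Experience is mixed across laboratories, so compare zero DDM with your usual dose on at least five matched spare regions per condition. Search conditions separately, and examine identifications, coefficients of variation and missed cleavages. Include 0.02% if membrane proteins are central, since it may slightly raise their share while lowering the total. Unless the pilot favours detergent, proceed as follows.

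1. Cover each region with 13 µL of 25 mM triethylammonium bicarbonate in water alone. When collecting into buffer, use 15 µL and finish within 40 minutes.
2. Turn the chip over onto a prechilled 96-well plate to suppress evaporation.
3. Decrosslink for 40 minutes on an open 90 °C block, then cool for five minutes. Expect suspended drops that have lost about 1 µL.
4. Supply 2.5 µL of trypsin/Lys-C at 10 ng/µL, and leave the drops hanging for one hour at 37 °C.
5. Acidify with 1 µL of 10% formic acid, and centrifuge into conditioned C18 tips at 800 × g for one minute.
6. Acquire the spectra and search without fixed cysteine alkylation.

Use reagent and empty-membrane blanks to flag background, which can reach several hundred protein groups. Then calculate front-to-centre differences within patients and test for enrichment, taking the reliably quantified proteins as the reference set.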